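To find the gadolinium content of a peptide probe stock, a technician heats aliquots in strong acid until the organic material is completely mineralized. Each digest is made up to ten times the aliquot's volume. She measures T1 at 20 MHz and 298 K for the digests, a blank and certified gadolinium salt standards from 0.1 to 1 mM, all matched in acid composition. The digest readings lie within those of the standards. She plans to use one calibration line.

**Question 1. Fit one line to the standards' 1/T1 against Gd concentration. Why is one slope enough here?**

A single slope requires every Gd ion to make the same contribution throughout the range. That can fail with intact peptide chelates, which may self-associate at higher concentrations, tumble more slowly and gain relaxivity. Such samples call for separate r1 values across about two decades of concentration. These aliquots, however, were completely mineralized. No peptide remains to associate, and both digests and standards contain dissolved Gd ions in the same acid. The technician's usual calibration is appropriate.

**Question 2. How does she get from the readings to the stock concentration?**

She expresses each T1 in seconds and takes its reciprocal to obtain the rate R1. Using the blank and standards, she fits R1 = a + bc, where c is in mM Gd. As with any calibration, she checks that the residuals show no pattern and that the intercept agrees with the blank.

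For each digest, she calculates c = (R1 − a)/b. The readings fall among the standards, so no extrapolation is needed. She multiplies by ten to undo the dilution, averages the aliquots, and reports an uncertainty that includes their scatter and the calibration error. This gives total Gd in the stock. If all of it belonged to the probe, dividing by the number of Gd ions per molecule gives the probe concentration.

**Question 3. What does the fitted slope describe, and where can she use it?**

It is the relaxivity of dissolved Gd in this acid mixture at 20 MHz and 298 K. It applies to complete digests measured under those conditions within the calibrated range. It does not describe the original probe, because digestion changed the metal's coordination and motion. Her question concerns only Gd content, so she can report the result without a wider dilution series.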